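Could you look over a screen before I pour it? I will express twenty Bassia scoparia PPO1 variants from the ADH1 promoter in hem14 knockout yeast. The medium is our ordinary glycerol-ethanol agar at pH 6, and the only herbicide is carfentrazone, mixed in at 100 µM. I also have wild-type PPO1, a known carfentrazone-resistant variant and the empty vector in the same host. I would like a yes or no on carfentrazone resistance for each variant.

A hurried reading of the herbicide plates alone would label an inactive enzyme as sensitive, so pair them with solvent plates. Your medium and dose are fine.

Plate pH causes trouble in this yeast when it weakens a herbicide enough for wild type to grow. That is a concern when saflufenacil shares a medium with carfentrazone, as the first inhibits more at pH 3 and the second at pH 6. You are using carfentrazone alone, already at pH 6, where 100 µM stops nearly all wild-type growth and leaves resistant variants growing densely. An acidic set would add nothing.

1. Prepare a 100 mM carfentrazone stock in DMSO.
2. Cool the molten agar to pouring temperature, add 1 mL of stock per liter and mix well. Add 1 mL of DMSO per liter to a second batch, so that the plates differ only in herbicide.
3. Grow a few independent transformants of each construct, using a medium that also supports the empty-vector strain. Wash the cells and bring them to the same density.
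4. Spot equal volumes of a tenfold dilution series on both kinds of plate, with your three controls on each.
5. Incubate them together at your usual temperature. Photograph them all once wild type has grown well on the solvent plates.
6. Read the controls. The empty vector should fail on both plates, wild type should grow well only on solvent, and the resistant control should grow on both.
7. Compare each variant with its own solvent spots. Set aside any that cannot grow there, since the herbicide plate says nothing about their sensitivity.

Pour at pH 6 as planned. Record yes for variants that grow densely on carfentrazone, and no for those that grow on solvent but are suppressed like wild type.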